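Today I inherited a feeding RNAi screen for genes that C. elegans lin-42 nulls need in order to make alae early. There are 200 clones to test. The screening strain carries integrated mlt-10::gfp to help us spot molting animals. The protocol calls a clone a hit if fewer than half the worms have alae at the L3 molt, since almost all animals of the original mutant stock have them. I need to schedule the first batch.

Penetrance measured without a reporter need not hold once one is crossed in. The mlt-10::gfp array alone can remove early alae from most lin-42 nulls, so even inactive clones could pass our cutoff. The evidence is narrow, so before screening I will score marked and unmarked mutants together on empty vector, about 20 each, fed and staged alike. I will compare any alae and complete alae by Fisher's exact test. If the marker lowers either, I will screen unmarked animals by DIC. Every hit will need confirmation without the reporter.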